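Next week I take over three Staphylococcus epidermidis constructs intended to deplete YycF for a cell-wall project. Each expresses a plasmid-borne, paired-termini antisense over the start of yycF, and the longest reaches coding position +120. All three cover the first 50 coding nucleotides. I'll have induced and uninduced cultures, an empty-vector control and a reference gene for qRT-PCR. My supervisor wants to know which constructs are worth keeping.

The choice that matters most is putting one primer inside the targeted stretch and its partner completely outside. Positions +20 to +40 and +170 to +190 suit all three constructs. None contains the outer site, so neither their RNA nor their DNA can amplify exponentially.

Moving both primers downstream is tempting, but with this gene and design the binding-site signal can sink to roughly a hundredth while downstream readings stay almost level. I could throw away my best construct. Experience varies from one lab to the next, so I'll run a downstream pair alongside and see what ours do. Each later operon gene gets an assay too, all reported individually.

For controls, purified plasmid must give no boundary product, and inducer must leave the empty-vector signal alone. I'll harvest at 6 and 12 hours because apparent knockdown can wear off quickly. I'll also combine equal amounts of induced and uninduced RNA before making cDNA, then run both pairs on the combination and its two sources.

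For every amplicon, I'll take target Ct minus reference Ct, subtract the uninduced value from the induced value, and convert that ΔΔCt to remaining signal with 2^(−ΔΔCt).

If the combined RNA reads far beneath the linear mean of its sources, the assay is suffering interference and may flatter the construct. I'll judge that one by YycF protein.

If neither position drops, I'll also go to protein, since antisense can prevent translation while leaving the message in place.

If the combination behaves and both positions drop alike, downstream primers will do for that construct from then on.

If the combination behaves and only the boundary signal drops, I'll record a local loss of signal without converting it into an amount of RNA or protein lost, and I'll keep the construct.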